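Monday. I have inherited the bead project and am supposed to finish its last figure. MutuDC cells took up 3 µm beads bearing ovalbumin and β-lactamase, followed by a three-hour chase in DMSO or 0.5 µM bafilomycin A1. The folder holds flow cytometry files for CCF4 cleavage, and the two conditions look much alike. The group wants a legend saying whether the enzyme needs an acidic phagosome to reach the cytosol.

First I must measure whether those treated phagosomes still acidify. Even 0.5 µM bafilomycin can leave enough acidity to permit escape, so today's legend could only suggest that strong acidification is not required.

I'll couple pHrodo to matching beads, coat them with ovalbumin and sample across all three hours. After antibody staining on ice to exclude external beads, I'll run the cells immediately, alive and chilled. Looking dimmer than DMSO isn't enough, so I'll calculate (drug − start)/(DMSO − start). That gives the residual response, although actual pH needs ionophore calibration in known buffers.

Then I'll repeat the escape assay with a parallel ammonium chloride arm, maintaining the lowest concentration that flattens pHrodo and confirming that CCF4 still reports properly. Titrating enzyme at constant total protein, in single-bead cells, will show what loss I could see.

If escape survives both treatments with neutralisation verified, acidification is dispensable within that sensitivity. If both block it, a requirement is supported. If only the base does, mild acidity may matter, though swelling or altered trafficking could also explain it. Other labs' experience is mixed, so I have to check our own cells.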